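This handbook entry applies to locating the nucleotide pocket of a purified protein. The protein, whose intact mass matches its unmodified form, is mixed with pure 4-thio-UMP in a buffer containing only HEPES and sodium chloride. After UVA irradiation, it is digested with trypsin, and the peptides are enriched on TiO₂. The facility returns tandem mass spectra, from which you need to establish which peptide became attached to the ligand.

1. Check the source of the nucleotide. With 4-thiouridine RNA, nuclease P1 digestion and TiO₂ enrichment can yield mainly a two-phosphate adduct (+385.9916 Da), possibly through dinucleotide breakdown. This reaction contains a free monophosphate, with no RNA backbone or phosphate donor added.

2. Search the ordinary adduct, +306.0253 Da, because the ligand loses H₂S on crosslinking. Leave the diphosphate out, since needless options invite false matches.

3. Filter at a 1% false discovery rate and inspect the fragments as usual, because precursor mass alone cannot locate the attachment.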